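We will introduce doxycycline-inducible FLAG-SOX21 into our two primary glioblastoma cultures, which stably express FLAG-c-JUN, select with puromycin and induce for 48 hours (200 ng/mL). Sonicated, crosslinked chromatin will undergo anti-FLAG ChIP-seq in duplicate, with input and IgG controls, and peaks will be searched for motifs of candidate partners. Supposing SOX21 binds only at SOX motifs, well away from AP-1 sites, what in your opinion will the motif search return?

Tag-based ChIP-seq was developed for cells in which only one protein carries the epitope. That property allows the recovered DNA to be assigned to the protein of interest. These cultures lack it, because after induction they contain both FLAG-SOX21 and FLAG-c-JUN. The antibody will capture both, along with the DNA crosslinked to each.

Accidental cross-reaction with untagged AP-1 proteins is conceivable, but it would have to be strong and reproducible to shape the motif results, which is unlikely for a standard FLAG antibody. Capture of FLAG-c-JUN needs no such accident. It would be negligible only if that protein were barely expressed or its tag inaccessible. A stably expressed c-JUN is instead likely to occupy thousands of sites, since AP-1 is prominent at glioblastoma enhancers, and its signal could match or exceed that of SOX21.

The planned controls will not remove these peaks. Input corrects for chromatin abundance and fragmentation, while IgG measures nonspecific recovery. The c-JUN sites will be truly enriched over both, and will recur across duplicates and cultures.

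The search will therefore most likely return both SOX motifs, resembling AACAAT, and a strong AP-1 motif, TGA(C/G)TCA, with the latter possibly ranking first. This would suggest that AP-1 is a SOX21 partner even though, as supposed, SOX21 never binds near those sites. The clue would be two largely separate sets of peaks, each centred on its own motif.

The remedy is to give SOX21 a different tag, such as HA or V5, to use a validated SOX21 antibody, or to work in cultures without FLAG-c-JUN. If the present design must be kept, anti-FLAG ChIP from the same cultures lacking the SOX21 construct would identify the c-JUN peaks. Subtraction is less reliable, however, because SOX21 induction could alter c-JUN occupancy and any shared sites would remain ambiguous.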